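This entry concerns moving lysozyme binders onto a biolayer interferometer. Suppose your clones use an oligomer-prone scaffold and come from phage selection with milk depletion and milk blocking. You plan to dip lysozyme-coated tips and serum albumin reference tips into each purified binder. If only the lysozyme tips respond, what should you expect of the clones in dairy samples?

The usual practice is to accept a silent albumin reference as selectivity, but it misses binding to α-lactalbumin, lysozyme's relative in milk. Despite depletion, such clones can bind immobilised, calcium-depleted α-lactalbumin about as tightly as lysozyme. Expect clones to vary, and allow that calcium-loaded protein might behave differently.

Add tips carrying purified α-lactalbumin in your samples' calcium state, even if milk ELISA background is low. Run the same binder dilutions on all tips, compare affinities, and confirm by competition with soluble native α-lactalbumin. Retain only clones that discriminate sufficiently for your samples.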